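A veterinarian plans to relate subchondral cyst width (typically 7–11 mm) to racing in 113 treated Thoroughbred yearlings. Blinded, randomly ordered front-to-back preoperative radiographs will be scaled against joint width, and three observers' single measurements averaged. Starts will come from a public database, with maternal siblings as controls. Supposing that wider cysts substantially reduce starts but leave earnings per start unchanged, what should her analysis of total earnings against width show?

Her analysis should show that total earnings fall as cyst width increases.

Total earnings equal the number of starts multiplied by earnings per start. If wider cysts reduce starts while earnings per start stay the same, expected earnings fall in proportion to starts. For illustration, horses making half as many starts would earn about half as much, and those that never race would earn nothing.

Cyst edges are partly a matter of judgement, so could reader differences hide or create this relationship? To create it, errors would have to track racing performance, which blinding and random ordering guard against. To hide it, they would have to be large relative to the real differences between cysts. The same three observers contribute to every average, so a habitually generous reader shifts all widths alike, and averaging cuts independent random error by about 40%. A rough single-reading error of 1 mm becomes about 0.6 mm, against a typical range of 4 mm. Scaling to joint width also corrects for magnification. The remaining error could flatten the slope somewhat, but should not erase a substantial effect.

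Earnings are highly skewed, so the relationship will be more scattered than that for starts, and a rank-based analysis that retains non-starters is suitable. Horses with wider cysts should earn less overall, including relative to their maternal siblings, because they race less often.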